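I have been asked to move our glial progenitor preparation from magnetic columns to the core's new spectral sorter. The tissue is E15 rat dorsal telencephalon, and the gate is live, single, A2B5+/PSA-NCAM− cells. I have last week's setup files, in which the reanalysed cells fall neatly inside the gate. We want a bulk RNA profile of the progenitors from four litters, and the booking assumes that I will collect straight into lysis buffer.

Reanalysis only tells me that the cells carry my chosen markers. Here, postmitotic neurons share that phenotype and make up nearly four fifths of the gate, whatever the instrument. Direct lysis would dilute progenitor transcripts four- to fivefold, assuming similar RNA per cell.

So I will collect live cells and let the neurons' weaker adhesion and poorer survival remove them. After staining an aliquot for βIII-tubulin, I will plate on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/mL bFGF at 37°C. I need about seven days and two passages, discarding unattached cells. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would keep the neurons and lose the progenitors.

Before lysis, I want no βIII-tubulin+ cells among 300 in a sister well, which puts contamination below about 1% with 95% confidence. Otherwise I will consider another passage, keeping all litters matched. I will also confirm A2B5, nestin and Sox2, and check that parallel cultures make glia but no neurons. Transcriptome stability is untested, so I will label the samples culture-expanded.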